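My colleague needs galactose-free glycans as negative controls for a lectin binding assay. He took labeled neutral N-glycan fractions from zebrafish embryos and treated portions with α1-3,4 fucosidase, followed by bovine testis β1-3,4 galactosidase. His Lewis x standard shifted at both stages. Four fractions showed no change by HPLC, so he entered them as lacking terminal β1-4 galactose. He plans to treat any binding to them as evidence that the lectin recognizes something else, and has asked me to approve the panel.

Keep these four fractions out of the negative control set until their structures have been checked. Zebrafish glycans can terminate in a galactose linked β1-4 to the galactose of Lewis x. That residue is resistant to the bovine enzyme and also shelters the neighboring fucose, so his selection procedure could have picked out fully capped glycans. His standard lacks the cap and cannot reveal this. If the lectin bound those galactoses, he would wrongly credit it with a different specificity.

He should qualify each fraction as follows.

1. Measure every peak by LC-MS. For 2-aminopyridine labels, fit the composition to [M+H]+ = 162.053 × Hex + 203.079 × HexNAc + 146.058 × dHex + 97.076.
2. Look for more hexose than three core mannoses and a single galactose per antenna explain. With one core GlcNAc, Hex5HexNAc3dHex2 fits two Lewis x antennae, whereas six or seven hexoses suggest capping. Extra mannose and other branching remain alternatives.
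3. Challenge a β1-4-specific galactosidase with an authentic Galβ1-4Gal glycan, then use it on the fractions alongside inactivated enzyme. Its negatives are uninformative about caps unless it passes.
4. Repeat the fucosidase and galactosidase series with mass readout. Drops of 146 and then 162 Da indicate uncapped, fucosylated antennae.
5. Run MS/MS on whatever persists, including partial products. An antenna fragment of Hex2HexNAc1dHex1 is consistent with capping but leaves the linkage open.
6. Apply the validated enzyme, then fucosidase, then galactosidase, verifying each loss. If no enzyme qualifies, compare with authentic standards or obtain methylation and NMR data.

A fraction may serve as a negative control only when composition, structural analysis, or digests proven on both capped and fucosylated antennae exclude terminal β1-4 galactose from all its peaks. Linkage-specific or structural evidence for that residue makes it "present." Anything between is "resistant, unresolved" and cannot support his specificity claim. The evidence for these resistances is qualitative, so only testing will show how many of the four are affected.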